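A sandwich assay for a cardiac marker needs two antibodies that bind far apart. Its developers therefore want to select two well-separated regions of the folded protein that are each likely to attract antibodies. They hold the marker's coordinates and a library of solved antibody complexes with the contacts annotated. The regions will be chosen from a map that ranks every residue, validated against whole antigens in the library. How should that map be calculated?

Folding sorts residues into core and surface, and antibodies then sample the surface. With buried fraction f, non-epitope amino acid frequencies are therefore B = f × core + (1 − f) × surface. For epitope frequencies P,

log(P/B) = log(P/surface) + log(surface/B).

The first term is weak. The second carries much of the whole-antigen signal, and vanishes if the background excludes buried residues. Separate exposure scores replace it incompletely, probably because regional composition holds information that geometry misses. Hence retain the core in B, sum log(P/B) over distance-weighted neighbourhoods of roughly 22 Å, and choose two separated surface peaks.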